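A fluorescent dye is supposed to tell you how much DNA is in a tube. Give it phage T4 DNA, though, and it reads low, probably because sugars on the bases interfere. Trust the number, and you put too much T4 into your sequencing pool.

Or take universal primers for identifying influenza subtypes. Validated mainly on bird samples, they can fail on pig swabs full of virus, probably because they fit swine lineages poorly. Each tool was proved on a familiar version of its target, and each underreports an unfamiliar one.

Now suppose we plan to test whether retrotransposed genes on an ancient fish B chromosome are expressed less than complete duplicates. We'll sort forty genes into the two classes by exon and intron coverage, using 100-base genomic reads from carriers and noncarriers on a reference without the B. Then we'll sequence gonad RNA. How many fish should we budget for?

Before counting fish, notice that our classes depend on recognising old relatives by their likeness to one template. The most altered parts will register as nothing. Our reference is the bird primer, and the B's introns are the pig samples. Where introns have drifted too far to align, only the conserved exons show excess. Complete duplicates then land in the retrocopy class, blurring any real difference, and no amount of RNA replication repairs the labels.

So exon-only coverage doesn't establish retrotransposition, and your first expense is long reads from carriers and noncarriers. Align them genomically, and look for raised coverage across variant-rich introns, the mark of a complete duplicate. Here is something neither analogy would tell you: that alignment can miss true retrocopies. Run a separate splice-aware pass with GMAP, including clipped and unmapped reads, to find direct exon joins. Confirm the structures in other carriers, and calculate replication from the genes left in each class.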